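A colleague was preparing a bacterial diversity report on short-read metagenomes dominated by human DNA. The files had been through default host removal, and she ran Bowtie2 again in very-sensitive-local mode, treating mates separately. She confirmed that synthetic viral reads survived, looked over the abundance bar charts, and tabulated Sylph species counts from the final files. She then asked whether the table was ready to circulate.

The table needs one more check. A second pass like hers can leave only about a third of the species calls. Bar charts conceal this because the casualties are mostly rare, and viral survival says little about bacterial detection. She should run identical Sylph profiles before and after that pass, then calculate each sample's loss as 1 − (count after / count before). The size may differ by body site. Neither count is known to be correct, so she should present both and test her conclusions under each.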